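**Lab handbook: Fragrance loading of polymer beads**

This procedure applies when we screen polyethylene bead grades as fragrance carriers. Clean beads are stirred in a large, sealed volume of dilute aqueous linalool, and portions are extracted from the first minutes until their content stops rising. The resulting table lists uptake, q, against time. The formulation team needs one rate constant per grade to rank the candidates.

1. Remove (0,0), even for clean beads. Uptake surges while diffusion layers develop inside the plastic, and keeping the origin pulls k upward.
2. Fit q = qe − (qe − q0)exp(−kt), where qe is the plateau. Leave q0 free so that it absorbs the surge.
3. Rank grades using this k, treating gaps below about twofold cautiously because the correction is approximate. Do not rely on an exponential forced through zero, which can look excellent while inflating k up to about tenfold and reversing the ranking.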